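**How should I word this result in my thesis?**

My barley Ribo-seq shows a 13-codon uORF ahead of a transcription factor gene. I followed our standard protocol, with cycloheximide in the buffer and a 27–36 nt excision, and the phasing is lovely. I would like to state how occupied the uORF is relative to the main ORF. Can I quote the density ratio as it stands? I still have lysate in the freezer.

**Best answer:** Quote it with the size range, and say it probably runs low, if only slightly. Your excision missed ribosomes with unfilled A-sites, whose 21–25 nt footprints appear even with cycloheximide. They can be enriched around initiation sites (and, from one group's data alone, at stops and in leaders), so small uORFs stand to lose most. Phasing cannot reveal that. Other groups' results are mixed, so test your lysate: collect about 20–38 nt, confirm that the short reads are phased, and compare the per-codon ratio with and without them.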